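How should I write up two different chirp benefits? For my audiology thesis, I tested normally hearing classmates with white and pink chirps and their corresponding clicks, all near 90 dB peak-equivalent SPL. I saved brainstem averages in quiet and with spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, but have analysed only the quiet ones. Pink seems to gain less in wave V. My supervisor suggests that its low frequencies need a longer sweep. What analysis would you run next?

What stands out is the combination of 90 dB and a pink spectrum. So much bass drives basal regions off their own frequency. In a click, that drive coincides with the on-frequency one. In a chirp it arrives early, which probably explains why the basal response gets smaller. Pink magnifies this effect but leaves percentage apical gain about equal to white's, so your ordering needs no timing error.

Your masked recordings can test this. First confirm that each pair had equal energy and magnitude spectrum. For every stimulus, take quiet minus 8 kHz, 8 minus 4, and so on, keeping the 0.5 kHz condition as the bottom band. Align chirp with click in each band, so latency is not mistaken for size. Sum absolute amplitude across roughly 5–9 ms, then plot 100 × (chirp − click)/click with participant-bootstrap intervals.

Look for similar gains below 0.5 kHz, perhaps 40%, and increasingly negative pink values toward the base. Mere realignment never predicts negatives. Describe the mechanism as likely, since support is limited, and avoid extending it to threshold testing or hearing loss.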